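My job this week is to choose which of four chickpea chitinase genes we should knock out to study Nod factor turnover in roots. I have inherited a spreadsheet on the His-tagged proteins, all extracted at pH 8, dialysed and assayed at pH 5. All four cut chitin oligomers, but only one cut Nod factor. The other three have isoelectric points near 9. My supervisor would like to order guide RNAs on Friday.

Picking the lone positive could cost us months on the wrong gene. The shortlist depends on three negatives, and activity on chitin does not make them trustworthy. Routine preparation and an acidic assay can conceal Nod factor cleavage.

Before ordering, I need new preparations. I'll keep lysis cold and run the nickel purification at pH 7.5. As soon as each protein elutes, I'll mix in one volume of glycerol and bring it to pH 7.0 with 500 mM sodium acetate, pH 4.0, titrating blank buffer beforehand. Each enzyme goes straight into its assay, where dilution replaces dialysis. The reactions need 0.25 µg/mL enzyme, 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA in 25 mM potassium phosphate, pH 7.0. After 12 hours at 37 °C, I'll compare HPLC products against an empty-vector preparation.

This approach rests on a single enzyme and may rescue none of ours. The existing positive stays on my list, since some hydrolases work at pH 5. Any new positive joins it, and the knockout roots will show which genes matter.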